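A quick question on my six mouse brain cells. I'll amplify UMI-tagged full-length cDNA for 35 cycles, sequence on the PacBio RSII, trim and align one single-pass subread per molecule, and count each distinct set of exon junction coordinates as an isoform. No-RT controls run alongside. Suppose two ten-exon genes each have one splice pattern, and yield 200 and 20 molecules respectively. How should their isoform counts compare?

Each gene should give one isoform, provided every junction is placed exactly. But a single RSII pass has roughly 10–15% error, mostly insertions and deletions, and errors near an exon boundary can shift the alignment by a few bases. PCR errors add much less.

Each molecule has nine junctions, and one misplaced junction makes a new isoform under your rule. If, for illustration, 5% of junctions were misplaced, about 37% of reads would carry a false pattern. That is around 74 reads for one gene and seven for the other. Some errors will recur, but more molecules will keep turning up new combinations. One subread per UMI provides no error correction, and no-RT controls can't reveal this.

I'd build consensus sequences, merge nearby junctions onto supported splice sites, and require several independent molecules per isoform. As planned, expect both counts to be inflated and the 200-molecule gene to look several times more diverse, perhaps dozens of isoforms against a handful, although each really has one.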